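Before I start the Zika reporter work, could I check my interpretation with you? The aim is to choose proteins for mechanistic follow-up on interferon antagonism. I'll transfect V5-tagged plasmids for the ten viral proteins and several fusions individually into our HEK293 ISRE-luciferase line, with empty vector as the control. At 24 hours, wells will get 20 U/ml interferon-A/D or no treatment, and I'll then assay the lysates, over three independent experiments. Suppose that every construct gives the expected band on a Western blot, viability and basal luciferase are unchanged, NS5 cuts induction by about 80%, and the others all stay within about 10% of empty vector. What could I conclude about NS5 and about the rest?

The comparison with empty vector assumes that the viral protein is the only meaningful difference between wells. One other difference is the burden of making a foreign protein, which could depress luciferase production. To explain the NS5 result, that burden would have to remove most of the induced signal while sparing basal luciferase and viability. The other expressed constructs also impose a burden and do essentially nothing, so this explanation is unlikely.

Transfection efficiency deserves attention because it does not cancel in a stable reporter line. Every cell can produce luciferase, but only transfected cells contain the viral protein, so untransfected cells dilute any inhibition. Here NS5 provides a useful internal check: an 80% reduction, if it acts within the expressing cells, requires delivery to roughly 80% or more of the responding population. With similar delivery, a protein that halved signalling would reduce the well's response by about 40%. Hiding that within 10% would require delivery to a fifth of the cells or fewer, which is unlikely for comparable plasmids transfected in parallel. V5 staining would settle this for any construct with an unusually faint band.

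The remaining limit is what the stimulus tests. Adding interferon directly bypasses viral RNA sensing and interferon production. A protein that blocks RIG-I, MAVS, TBK1 or IRF3 could therefore look entirely inactive here.

The results would support NS5 as a strong inhibitor of type I interferon signalling to the ISRE and the clear choice for follow-up, consistent with its known ability to promote human STAT2 degradation. STAT2 abundance, STAT phosphorylation and endogenous interferon-stimulated transcripts are sensible next readouts. The other constructs show no substantial inhibition of this response as tagged and expressed, at this dose and time. They can be given lower priority for this pathway, although effects on interferon production or during infection remain untested.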